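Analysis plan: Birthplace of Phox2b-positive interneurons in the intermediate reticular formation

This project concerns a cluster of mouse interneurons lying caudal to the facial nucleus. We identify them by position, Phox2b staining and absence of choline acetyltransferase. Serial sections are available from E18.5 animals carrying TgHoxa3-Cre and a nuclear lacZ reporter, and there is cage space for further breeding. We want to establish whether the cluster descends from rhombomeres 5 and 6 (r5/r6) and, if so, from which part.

The primary test will use MafB-Cre, which covers r5 and the whole of r6. Our existing sections cannot exclude this origin, because TgHoxa3-Cre leaves caudal r6 unlabeled.

Both lines and Egr2-Cre, which marks r3 and r5, will be bred separately to the same reporter. In matched E11.5 embryos, we will locate the r5/r6 border from the Egr2-Cre stripe and measure the caudal reach of the other two. Published support for these limits is slim, and they may differ in our colony.

For each animal, the outcome is the number of reporter-positive cluster neurons divided by all cluster neurons. We will interpret it as follows.

| Drivers labeling the cluster | Inferred origin |
|---|---|
| All three | r5 |
| MafB-Cre and TgHoxa3-Cre only | Rostral r6 |
| MafB-Cre only | Probably caudal r6 |
| None, with MafB-Cre coverage verified | Outside r5/r6 |

Intermediate fractions will be reported as mixed origin or mosaic recombination. Because some differentiated neurons express MafB, we will check the cluster for late Cre expression. Where feasible, deleting a required gene with each driver will corroborate the assignment.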